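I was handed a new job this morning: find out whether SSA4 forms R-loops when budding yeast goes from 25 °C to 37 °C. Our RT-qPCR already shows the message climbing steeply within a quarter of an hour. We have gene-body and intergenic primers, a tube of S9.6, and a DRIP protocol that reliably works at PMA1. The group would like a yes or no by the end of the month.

What would I conclude if DRIP came back blank? Very little. Hybrids at an abruptly activated gene may not survive an unfixed DNA prep, and PMA1 could look perfect regardless. I need to capture things in the cell, which means R-ChIP with tagged RNase H1.

I'll carry tet-off FLAG-RNase H1 and empty-vector strains in 5 µg/mL doxycycline, washing it out 16 hours ahead of harvest. Both grow at 25 °C to OD600 0.5. Half of each stays put, and half gets an equal volume of 49 °C medium followed by 15 minutes at 37 °C.

The part I mustn't get wrong is fixation, which happens at each flask's own temperature, before any centrifugation. Each 20 OD sample gets 1% formaldehyde with 100 mM potassium phosphate, pH 7.5, for 10 minutes, then 0.27 M glycine, a cold wash and the freezer.

I'll break the cells with beads in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors), sonicate, and clear for five minutes at 2,500 × g. After I set aside 2%, the rest goes onto 25 µL anti-FLAG agarose at 4 °C overnight.

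Next morning come two washes in lysis buffer, two with 360 mM NaCl added, two in 250 mM LiCl ChIP buffer and one in TE. I'll elute in TE with 1% SDS (65 °C, 10 minutes), add proteinase K and 250 mM NaCl (42 °C for an hour, 65 °C for 30 minutes), purify and run qPCR. Percent input is roughly 2 × 2^(Ct_input − Ct_IP). I won't divide by PMA1, since heat may repress it.

For a yes, SSA4 must rise with heat and top both the intergenic site and the heated empty vector, which reveals transcription-related background. I'll still be measuring an enzyme that can itself remove hybrids, and its edge over DRIP has barely been tested across genes. I should therefore find a related phenotype and see whether a THO mutation enhances it and RNase H1 overexpression suppresses it.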